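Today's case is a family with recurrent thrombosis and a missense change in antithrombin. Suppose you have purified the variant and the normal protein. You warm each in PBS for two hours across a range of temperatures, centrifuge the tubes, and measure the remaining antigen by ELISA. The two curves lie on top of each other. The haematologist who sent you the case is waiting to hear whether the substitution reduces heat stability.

If you answer that stability is normal, you may be clearing a faulty protein. You have only shown that it is normal in dilute salt solution. Antithrombin is made in a cell packed with macromolecules, where the shortage of space changes folding pathways and encourages proteins to stick together. Take away that pressure and a real weakness may disappear from view.

So draw a grid with two rows, normal and variant, and two columns, buffer and 30% Ficoll. You need every box, because Ficoll may move the normal protein's curve too.

Your buffer is PBS, pH 7.4, with 0.1% polyethylene glycol, far too little to crowd anything. Start with proteins at 1 mg/ml and dilute them fourfold into either buffer or 40% (w/v) Ficoll 70 made in it. That stock is syrupy, so use a positive-displacement pipette. Give all four sets two hours of heating together, in triplicate or more, while matching controls sit at 4°C. Explore 37–70°C, then close in at 2°C intervals. Chill, centrifuge for 20 minutes at 10,000 × g, and read the supernatants by polyclonal ELISA.

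Now scale each curve to its own cold control and fit its midpoint. In each column, subtract normal from variant. Then subtract the buffer gap from the Ficoll gap, and give confidence intervals for all three numbers. If the last is convincingly negative, Ficoll has exposed a disadvantage.

What could fool you? Ficoll can affect sedimentation and detection, so repeat with cooled samples diluted to one low Ficoll level before spinning, and match your standards. Oligomers can hide epitopes, so check by gel filtration. A new cysteine calls for gels with and without reductant. Test thrombin inhibition at 37°C as well.

Finally, we have little evidence on how often this happens. Vary the Ficoll concentration and try dextran and sucrose before blaming crowding. And remember that you measured irreversible damage, which establishes neither equilibrium stability nor folding inside a liver cell.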